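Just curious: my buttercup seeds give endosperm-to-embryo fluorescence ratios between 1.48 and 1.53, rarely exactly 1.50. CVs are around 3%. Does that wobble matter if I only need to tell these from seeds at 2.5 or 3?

No, that wobble doesn't matter. Ratios of 1.48 to 1.53 are within 2% of 1.50, which is ordinary measurement variation, and CVs around 3% are good for seeds. These fit the usual sexual pattern, with a 2C embryo and 3C endosperm, and are nowhere near 2.5 or 3.

I'd score with windows of about 5 to 7% either side of each expected ratio, and look again at the histogram of anything falling between them. The one thing to watch is the embryo's G2 peak at a ratio of 2.0, which can be mistaken for endosperm when the real peak is small. Otherwise, carry on as you are.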